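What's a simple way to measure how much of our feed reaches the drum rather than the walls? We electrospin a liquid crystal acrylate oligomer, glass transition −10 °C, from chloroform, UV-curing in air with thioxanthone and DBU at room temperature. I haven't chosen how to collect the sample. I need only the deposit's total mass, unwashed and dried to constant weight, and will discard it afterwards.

Best answer: Trapped chloroform would ordinarily inflate the figure, but drying to constant weight deals with that.

Your deposit stays fluid until it reacts, so its final form depends on whether setting or slumping comes first. People who want distinct, aligned fibers from this chemistry should start with the drum near 50 °C, which probably helps by speeding gelation.

Your fibers may well merge and relax at room temperature. To affect your answer, though, slow curing would have to remove material, as it does when a solvent wash extracts uncrosslinked oligomer. You aren't washing, and oligomer weighs the same whether it lies in fibers or a film.

Wrap the unheated drum in preweighed foil and spin a known volume as usual. Dry and reweigh the foil, and divide the gain by the residue from an equal volume of feed, exposed and dried in the same way.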